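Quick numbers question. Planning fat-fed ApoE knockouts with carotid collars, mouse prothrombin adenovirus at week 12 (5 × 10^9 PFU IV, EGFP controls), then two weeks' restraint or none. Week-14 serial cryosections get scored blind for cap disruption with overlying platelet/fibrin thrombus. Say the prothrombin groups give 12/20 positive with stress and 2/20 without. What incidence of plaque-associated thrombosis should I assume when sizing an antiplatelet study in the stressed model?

I'll follow a thrombus from its formation to the score sheet. The adenovirus goes mainly to the liver, which secretes extra prothrombin, while restraint stresses the collared plaque. Where a cap breaks, platelets and fibrin accumulate. That clot can persist, embolise, lyse or become incorporated into the plaque, so week-14 histology could miss early events, especially if vector expression wanes. That would matter for estimating every event over the fortnight. But the antiplatelet study will use the same terminal endpoint, and those losses are already built into 12/20.

Next come harvest and sectioning. Loose thrombus could wash away, or a cutting tear with postmortem clot could imitate a rupture. Requiring both cap disruption and overlying platelet/fibrin thrombus in serial sections makes that imitation difficult. The unstressed arteries also undergo the same processing and give only 2/20, so I can't plausibly attribute ten additional positives to handling.

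Finally, the scores become a proportion. The relevant one is the stressed prothrombin group's 60%, without subtracting the unstressed 10%, because the trial's vehicle arm will contain all those events. The main uncertainty is that 20 mice give a 95% interval of roughly 39–78%, which is wide enough to affect sample size.

I would therefore assume about 60% incidence of histologically detectable plaque-associated thrombosis, keeping the vector dose, restraint, harvest time and scoring unchanged. Detecting a halving to 30% with 80% power and two-sided alpha of 0.05 takes roughly 42 evaluable mice per arm, or nearer 50 with an exact test. For protection against an optimistic pilot, I'd size for 50% versus 25%, roughly 60–65 per arm, and then allow for animal losses.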